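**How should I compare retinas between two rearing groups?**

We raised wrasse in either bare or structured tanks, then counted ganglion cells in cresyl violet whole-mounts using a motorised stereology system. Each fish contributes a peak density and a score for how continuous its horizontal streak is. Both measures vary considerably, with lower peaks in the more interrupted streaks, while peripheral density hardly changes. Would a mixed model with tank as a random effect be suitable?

**Best answer:** Compare staining along each retina's meridian with its periphery first, blind to group. Leftover vitreous can block dye centrally while sparing the margins, both interrupting the streak and making the peak perhaps two or three times too small. Your model could mistake dissection quality for a rearing effect.

Treat pale stretches as unmeasured, and replace retinas whose streaks they cross with thoroughly cleaned spares. Keep gaps containing crisp, well-spaced cells. The link to low peaks is largely inferred, so check whether your variation survives among evenly stained mounts before fitting anything.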